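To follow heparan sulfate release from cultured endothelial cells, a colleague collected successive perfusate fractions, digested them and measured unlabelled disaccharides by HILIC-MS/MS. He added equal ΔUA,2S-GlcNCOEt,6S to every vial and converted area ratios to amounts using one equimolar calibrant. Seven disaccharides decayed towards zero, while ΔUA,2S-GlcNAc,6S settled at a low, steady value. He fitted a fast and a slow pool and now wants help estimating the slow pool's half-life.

Curves like this arise when a falling signal sits on a constant background. Every fraction received the same internal standard, which can contribute signal to the analyte it most resembles, ΔUA,2S-GlcNAc,6S. The slow pool may therefore have come from the pipette. How often this happens is not well established, so he should test it directly.

He should run solvent blanks, then replicate blanks with internal standard alone at half, normal and double strength, reading every analyte channel. A signal that grows with the spike comes from the standard. If the normal-strength blank matches the plateau, the tail provides no evidence of slow release.

Next, he should express summed fragment areas relative to the internal standard area as R and recalculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). This semi-quantitative estimate needs the normal-strength blank and a calibrant well above it.

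Fractions indistinguishable from that blank should enter the refit as non-detects. A second half-life is worth estimating only if a quantifiable tail remains.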